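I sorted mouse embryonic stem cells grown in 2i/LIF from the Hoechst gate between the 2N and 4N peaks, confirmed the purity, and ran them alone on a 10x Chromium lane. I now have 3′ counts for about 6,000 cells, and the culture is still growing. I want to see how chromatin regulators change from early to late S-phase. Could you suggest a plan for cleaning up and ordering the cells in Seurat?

Keep every cell that passes ordinary quality checks, whatever phase CellCycleScoring assigns. G1 merely means that both scores were negative. Zero-centered scores would suggest a quarter G1, but control genes are only coarsely matched, and most of your cells may get that label. The few S and G2/M calls tend to mark early and late S. The human tumor origin of the default markers is the suspected cause.

Progression markers transfer poorly, so derive your own in a companion plate:

1. Sort S-phase cells and G1 controls. Retain each cell's chromatin on carboxylic acid magnetic beads, then sequence its amplified DNA and supernatant RNA.
2. Count DNA reads in 40–80 kb bins, correct against G1, and call replicated bins with a two-state hidden Markov model.
3. Calculate 100 × replicated bins / analyzed bins, omitting X, abnormal chromosomes and blacklisted regions.
4. For cells scoring 10–90%, fit log expression against score with generalized additive models, keeping well-expressed genes at a 0.05 false discovery rate.

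Order your droplet cells with a diffusion map of those genes. Transfer to 3′ counts needs checking, so confirm that Plk1 rises along it.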